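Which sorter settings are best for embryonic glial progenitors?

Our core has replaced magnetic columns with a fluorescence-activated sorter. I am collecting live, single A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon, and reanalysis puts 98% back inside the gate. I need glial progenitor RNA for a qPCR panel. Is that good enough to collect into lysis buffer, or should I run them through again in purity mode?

Neither option will work, because nearly four fifths of those cells are postmitotic neurons that really are A2B5+/PSA-NCAM−. Any instrument using those markers will keep them and report excellent purity.

Collect the cells alive and grow them on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF for about seven days. Passage twice, discarding unattached cells. The neurons adhere weakly and survive poorly, so they drop out. The evidence is limited, so confirm that a sister well lacks βIII-tubulin before extracting RNA, and report the cells as culture-expanded.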